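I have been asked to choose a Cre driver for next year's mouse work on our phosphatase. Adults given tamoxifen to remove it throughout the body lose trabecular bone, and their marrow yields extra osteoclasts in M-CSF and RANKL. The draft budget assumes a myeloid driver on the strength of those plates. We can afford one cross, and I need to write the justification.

Those plates cannot choose the driver. The precursors lived among mutant stroma and hormones, and that history could produce the entire increase, even in defined medium. Before committing, I will isolate macrophages from tamoxifen-naive floxed CreERt2 mice, split them between 4-hydroxytamoxifen and vehicle, confirm deletion, and add RANKL. From their treated-minus-vehicle difference I will subtract the same difference in Cre-negative cells. If the increase returns, a myeloid cross is justified. If it is clearly absent, I will favour a driver for other cells, such as the osteoblast lineage.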